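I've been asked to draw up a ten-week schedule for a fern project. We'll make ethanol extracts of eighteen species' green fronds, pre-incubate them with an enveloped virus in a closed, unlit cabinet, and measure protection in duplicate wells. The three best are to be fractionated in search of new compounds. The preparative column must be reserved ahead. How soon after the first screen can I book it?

The date depends on when I can trust the word "best". We'll be judging mixtures by their overall effect, and effect depends on potency as well as amount. Something familiar and barely present could put a sample at the top.

With green fronds in alcohol, I should expect some pheophorbide A from chlorophyll. Around 0.1% can explain the whole of a strong result at 50 µg/mL, and the unlit cabinet doesn't rule that out. If I book straight after the screen, we may use our column time purifying it. Other labs' experience is mixed, so I need our own numbers first.

In weeks one and two, then, we'll make the extracts and quantify the pigment by HPLC at 650 nm against an authentic standard. Weeks three to five will hold three independent curves of the pure compound, using our virus, cells and lighting, alongside the extracts and virus-free viability wells. I'll subtract the protection predicted from each extract's pigment content from its measured protection. Week six is for further dilutions wherever the prediction is near 100%. Extracts above 80% protection with a significant surplus get partitioned between ethyl acetate and water in week seven, and compared again, because the pigment concentrates unevenly. I'll book week eight, for those whose surplus survives.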